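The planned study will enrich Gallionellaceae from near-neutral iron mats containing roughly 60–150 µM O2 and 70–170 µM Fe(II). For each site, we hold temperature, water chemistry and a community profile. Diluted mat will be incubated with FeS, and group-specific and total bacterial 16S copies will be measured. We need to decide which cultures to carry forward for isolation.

Our first criterion will be whether cells experience field chemistry where they accumulate. Bulk liquid readings cannot establish this, since iron oxidizers descend with their precipitates, and oxygen approaches zero on FeS. All cultures will therefore have a plain agarose base, a slanted FeS plug and an uncovered shelf beside it. The liquid will reproduce each site's Na, K, Mg, Ca, pH and alkalinity, initially under air.

We will assess uninoculated tubes over two weeks, using microelectrode O2 and colorimetric Fe(II) readings at the shelf. Departures from field values will prompt changes in plug size or liquid depth before inoculation.

Cultures from 10^-4 to 10^-6 dilutions will be sampled at the shelf after 14 dark days at site temperature. We will divide Gallionellaceae copies by total bacterial copies, without interpreting this as a cell fraction. The highest-ranking culture will undergo three or four dilution series to 10^-7 and purity testing.

Because the design rests on few environments and may miss dominant lineages, we will compare every isolate with its source profile.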